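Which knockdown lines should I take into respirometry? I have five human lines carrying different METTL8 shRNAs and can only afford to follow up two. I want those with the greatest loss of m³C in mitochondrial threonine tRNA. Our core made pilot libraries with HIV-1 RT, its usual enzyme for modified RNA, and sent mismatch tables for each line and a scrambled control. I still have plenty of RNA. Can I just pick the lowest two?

First check how many reads actually cross position 32. HIV-1 RT can stop at m³C, so modified molecules may drop out of your table and leave a shaky ranking. Being error-prone overall does not make an enzyme the best reporter of this base, and neither does being evolved for m¹A, like RT-1306.

I would base the decision on ProtoScript II libraries. Although it comes from M-MuLV, expect fewer stops than with HIV-1 RT and plentiful misincorporation.

Add a synthetic m³C spike-in, ligate the 3′ adapter, and demethylate a portion with AlkB D135S. Reverse transcribe in the supplied buffer with 1 mM dNTPs and 10 mM DTT for one hour at 42 °C, then 16 hours at 35 °C. Ligate the second adapter to the cDNA so truncations survive.

The enzyme preference rests on limited evidence, so verify it on the spike-in by dividing mutated read-through reads by all reads reaching the site, including stops.

Then choose the two lines with reproducibly lowest non-C fractions at position 32. Your scrambled control should show a high fraction that AlkB nearly erases.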